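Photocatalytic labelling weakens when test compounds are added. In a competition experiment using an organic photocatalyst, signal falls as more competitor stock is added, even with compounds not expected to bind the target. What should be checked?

Check the solvent in the competitor stock first. If more stock also means more DMSO or alcohol, that alone can lower labelling by scavenging reactive intermediates or disturbing the protein. Run a vehicle-only series with the same added volumes. If the signal falls in the same way, make the dilutions in neat solvent and add an equal volume to every sample, ideally giving 1% or less. If your catalyst is a deazaflavin, it can also oxidise DMSO under light and decompose faster as a result. This may not matter at a few percent DMSO, but you can check by comparing its absorbance before and after irradiation across the vehicle series.

If the vehicle is harmless, the compounds are probably quenching the excited catalyst or consuming the reactive species. Amines, thiols, phenols and other electron-rich aromatics are the usual offenders, particularly at high micromolar concentrations and above. Test them on the labelling of an unrelated protein, such as carbonic anhydrase or ovalbumin, using untethered catalyst. Loss of signal there indicates chemical interference, so lower the competitor concentration or change to a different scaffold.

Next, take an absorbance spectrum of each compound at its top concentration in the assay buffer. Absorption at the lamp wavelength means it is screening the catalyst, which a shallower sample or lower concentration will reduce. A raised baseline or cloudiness suggests precipitation, which can carry down catalyst or protein. Stay below that concentration, and try 0.01% nonionic detergent for aggregates if the sample tolerates it. Check the pH too if the stocks are acids or amine salts.

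For the next run, hold the solvent constant, preincubate for about 30 minutes in the dark and titrate a known binder alongside a closely related inactive compound. Keep irradiation short enough that the signal is still rising. Real competition reduces the target band while sparing background bands, whereas interference dims the whole lane, and a total protein stain will reveal simple sample loss. If the two effects can't be separated, confirm binding by a method without photocatalysis, such as a thermal shift assay or surface plasmon resonance.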